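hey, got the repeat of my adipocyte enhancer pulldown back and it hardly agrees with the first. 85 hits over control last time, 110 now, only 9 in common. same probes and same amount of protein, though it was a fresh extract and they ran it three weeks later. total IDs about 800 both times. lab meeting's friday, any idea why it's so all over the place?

My best bet is that most of both lists is background crossing the cutoff by chance, especially if each experiment was one pulldown against one control. Picking 85 and 110 proteins at random from the same 800 would give about 12 in common, so your 9 is chance level. Real binders could still be in there.

In order of likelihood, I'd check these:

1. The hit calling is noisy. See whether the hits are mostly weak, have one or two peptides, or are missing from the control, where imputation can create huge ratios. Search all the raw files together, median normalise, require two peptides and list the on/off cases separately.

2. The extracts differ. Differentiation efficiency, lipid carryover and nuclear purity all vary in adipocytes. Lots of mitochondrial or lipid droplet proteins in one list would point this way. Blot both extracts for PPARγ and a nuclear marker, and next time match differentiation and remove the fat layer thoroughly.

3. Washing or bead recovery differed. One weak control makes ordinary background look enriched, so compare total intensity and streptavidin signal across samples. The three-week gap matters less if each control ran beside its pulldown, but ask the facility for its QC.

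The quickest test is to plot log2 enrichment from run one against run two for all shared proteins. A diagonal trend means the cutoff is hiding real agreement. A shapeless cloud suggests noise, while strong, well-measured hits in only one run suggest extract or handling.

For Friday, show that plot and call the nine provisional candidates, highlighting any transcription factors with motifs in your enhancer. Then propose three or four independent extracts, each split between enhancer and control, pulled down together and run in one randomised batch, with a paired limma analysis at 5% FDR. Before spending on that, titrate competitor and wash salt until an expected binder shows clear enrichment by western. If none does, try a shorter probe against a motif mutant.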